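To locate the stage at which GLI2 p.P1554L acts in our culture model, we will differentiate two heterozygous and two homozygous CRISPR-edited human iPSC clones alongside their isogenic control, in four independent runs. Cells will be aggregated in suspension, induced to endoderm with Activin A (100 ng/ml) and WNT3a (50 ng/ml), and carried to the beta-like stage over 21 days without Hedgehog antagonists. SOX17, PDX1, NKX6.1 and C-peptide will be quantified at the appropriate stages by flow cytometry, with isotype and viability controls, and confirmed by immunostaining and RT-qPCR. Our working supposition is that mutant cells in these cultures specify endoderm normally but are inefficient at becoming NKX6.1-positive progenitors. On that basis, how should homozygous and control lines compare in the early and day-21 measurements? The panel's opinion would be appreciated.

Let's draw the sequence as SOX17 endoderm, then PDX1 progenitors, then PDX1/NKX6.1 double-positive progenitors, and finally beta-like cells. Our supposition puts the bottleneck at the third step, so we expect the lines to agree early and separate there.

What differs between them besides the variant? Edited clones have been through single-cell cloning and could have acquired their own differentiation quirks, which repeated runs would not cancel. But to mimic our prediction, both homozygous clones would need the same stage-specific defect despite making normal endoderm. That is unlikely if they were independently derived, and the heterozygous clones give us a further check.

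We might also wonder about omitting Hedgehog antagonists. Since GLI2 transmits Hedgehog signals, this choice need not affect both genotypes equally, and an inhibitor could change the size of the gap. However, we are asking where the variant acts in these cultures, and all lines receive the same medium. The omission limits generalisation to other protocols without changing this prediction. It would spoil the comparison only if controls made almost no NKX6.1-positive cells, which we would see directly.

Finally, could C-peptide hide the defect? Cells lacking NKX6.1 can still become C-peptide-positive, often as polyhormonal cells, so total C-peptide may fall less than the true beta-like population. Erasing the gap would take a substantial compensating rise in those cells, which we have no particular reason to expect, and co-staining separates them.

So we expect homozygous and control lines to have similar SOX17-positive fractions early on. PDX1 induction may be preserved or somewhat reduced, since our supposition doesn't fix it. Homozygous lines should then yield fewer PDX1/NKX6.1 progenitors and, at day 21, fewer NKX6.1-positive and C-peptide-positive cells, most clearly in the double-positive gate, with lower NKX6.1 and INS transcripts. That pattern would place the defect after endoderm specification, at or before NKX6.1 induction.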